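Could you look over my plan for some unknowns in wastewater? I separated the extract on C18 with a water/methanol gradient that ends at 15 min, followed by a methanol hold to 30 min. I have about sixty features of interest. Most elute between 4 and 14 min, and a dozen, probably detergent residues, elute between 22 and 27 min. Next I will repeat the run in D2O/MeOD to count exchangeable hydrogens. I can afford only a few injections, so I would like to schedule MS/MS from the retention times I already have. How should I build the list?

Give the dozen late features a shared window from 13 min to the end of the run. Surfactants with a polar head and a long apolar tail that normally elute during the methanol hold can come out as much as about 10 min earlier in D2O/MeOD, crowded into sharper peaks near the gradient's end. Windows centred on their old times could open after they have gone.

1. Sort the features by likely structure and by whether they elute before or after the gradient ends at 15 min.
2. Start the gradient features at their normal times ±0.4 min, since they usually move little.
3. Apply the wide window to every late feature, because some will stay put. Look for the surfactants first at 15–18 min.
4. Calculate precursors for each plausible number n of hydrogens on O, N or S. Add (n+1) × 1.00628 to the normal positive ion for [M+D]⁺, or (n−1) × 1.00628 to the normal negative ion for [M−D]⁻. Isolate about 1 m/z, and remember that a carbon-13 peak lies only 0.0029 Da below a single deuterium shift.
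5. Put these masses on an inclusion list. Expect to lose about half the signal on average, and possibly to lose weak negative ions altogether.
6. Inject a standard mix containing late surfactants in both eluents. Plot deuterated against normal retention, and narrow the gradient and hold windows separately.
7. Accept a pair when accurate mass, corresponding fragments and the movement of homologues agree. Take the count from the precursor, because fragments can acquire deuterium in the collision cell.

If a late feature seems absent, search the earlier full scans before spending solvent on a longer run. The evidence for the large shift comes from one laboratory and column type, mainly with anionic surfactants, so let your standards establish its direction and size on your system.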